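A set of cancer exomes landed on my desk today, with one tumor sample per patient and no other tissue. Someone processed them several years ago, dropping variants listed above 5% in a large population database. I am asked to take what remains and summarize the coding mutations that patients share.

Tumor reads carry both inherited and acquired variants, and this filter subtracts only what its database lists. Older releases can omit very common alleles altogether, so my shared mutations could be shared inheritance.

I will return to the unfiltered calls, normalize them, and reject anything above 5% in any current ancestry-matched exome, genome or local resource. Unlisted will mean unknown. Removals might rise by tens of percent, but that is poorly established across pipelines, so I will count them under both releases. Whatever survives still needs matched normal tissue for confirmation.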